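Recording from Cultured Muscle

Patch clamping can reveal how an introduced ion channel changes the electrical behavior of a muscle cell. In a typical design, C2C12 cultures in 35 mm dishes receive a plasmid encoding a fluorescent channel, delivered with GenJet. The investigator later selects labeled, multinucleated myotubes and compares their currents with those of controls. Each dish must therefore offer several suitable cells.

Deliver the plasmid to an attached myoblast layer at roughly 95% confluence. The manufacturer's suspension procedure hinders fusion, leaving few labeled myotubes to patch.

Complex 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes. Add this to drained cells just covered by a further 200 µL serum-free DMEM. Allow 20 minutes at 37°C, supply 2 mL growth medium, and begin differentiation in 2% horse serum medium after 3.5 hours. Because the procedure rests on limited experience with myosin, verify channel expression before scheduling recordings.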